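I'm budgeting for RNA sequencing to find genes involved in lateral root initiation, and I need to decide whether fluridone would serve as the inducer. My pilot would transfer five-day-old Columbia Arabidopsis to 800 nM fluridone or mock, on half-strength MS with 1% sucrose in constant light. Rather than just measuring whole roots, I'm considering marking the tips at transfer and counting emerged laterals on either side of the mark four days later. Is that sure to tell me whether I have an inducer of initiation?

A whole-root pilot could make you discard an active treatment or sequence a mixture of oppositely responding tissues. Emerged laterals can increase on the older root while decreasing on growth made after transfer, and totals can hide both changes.

But no, marking alone won't establish initiation. It shows where emerged numbers change, and a higher count above the mark rules out a mere length artefact. Those extra laterals may result from the early auxin rise, or they might be existing primordia emerging sooner.

Keep the marks, and use 12 to 15 seedlings per treatment. Record counts and lengths in both zones on days four and seven, comparing each with the matching mock zone. If controls catch up above the mark, suspect faster emergence. Below it, a deficit may partly reflect slower growth. Then clear roots and count primordia as well as emerged laterals.

Commit the sequencing budget to initiation only if primordia plus emerged laterals exceed mock in the responding zone, and harvest that zone separately.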